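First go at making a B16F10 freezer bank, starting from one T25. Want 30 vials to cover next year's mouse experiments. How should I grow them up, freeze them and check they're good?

Expand them in one go and freeze all 30 vials at the same low passage. Use DMEM with 10% FBS at 37°C and 5% CO2, ideally without antibiotics so contamination shows. At 50 to 60% confluence, move the T25 into a T75, then two T175s, then six. That takes about a week and should comfortably cover 30 vials at 1 to 2 million cells each. Stay below 80% at every passage, since crowded cells tend to turn dark and dendritic and form tumors less well.

Feed the day before and harvest while subconfluent. Pool everything so the vials match, count, spin at 200 to 300 g for five minutes, and resuspend in cold 90% FBS with 10% DMSO. Complete medium with 10% DMSO also works and costs less. Aliquot 1 mL into prelabeled cryovials, get them promptly into a freezing container at −80°C overnight, then transfer to vapor phase nitrogen.

Look for a gray to white pellet at every spin. Pigment varies with subline and medium, so compare with a sparse culture of your stock. If yours has turned black, restart from an earlier vial or fresh flask, even if viability is high.

Keep a flask going until you have test thawed a vial about a week later. Look for viability above 80 to 90%, attachment overnight and roughly daily doubling. Test for mycoplasma, arrange your facility's rodent pathogen panel, and get mouse STR profiling if their origin is uncertain. Then confirm tumor take in about five mice.

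Reserve five vials in a separate tank as seed stock for your next bank.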